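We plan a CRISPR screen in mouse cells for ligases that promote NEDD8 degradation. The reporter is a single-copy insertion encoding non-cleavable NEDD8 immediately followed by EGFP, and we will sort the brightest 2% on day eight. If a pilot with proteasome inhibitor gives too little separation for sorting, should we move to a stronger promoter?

Look first at how closely the two domains are joined. With no slack between it and its partner, a fluorescent protein may fail to light up, probably because it cannot fold or mature properly. Making more of it does nothing to repair each molecule.

In your screen, a cell lacking the right ligase would gain reporter but scarcely move towards the gate, so true hits would go into the waste.

Directly attaching non-cleavable NEDD8 ahead of EGFP removes most of the fluorescence in mammalian cells, so your next move is to add a spacer. Eight residues can recover the signal and leave the protein short-lived. Repeat the pilot with the E1 inhibitor MLN7243 at 10 µM for three hours, splitting samples between cytometer and blot. Commit the library only when added fluorescence per unit of added protein is close to that of a proven destabilized GFP.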